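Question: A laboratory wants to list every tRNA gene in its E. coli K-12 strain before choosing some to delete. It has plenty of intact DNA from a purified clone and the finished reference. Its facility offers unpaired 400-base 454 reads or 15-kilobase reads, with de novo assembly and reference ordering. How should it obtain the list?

Model answer: Degraded DNA would limit the options, but this sample is intact.

An inventory is only complete if its method can recover every member, and sequence-dependent gaps give no warning. An early microRNA counting panel can miss the dominant microRNA of induced neurons, for reasons unknown.

Here the vulnerable members are tRNA genes in repeats longer than a read, which break contigs. A short-read list would omit targets and could make a redundant gene look like the only copy.

Ordered assemblies of unpaired 400-base reads yield about 46 of K-12's 86 tRNA genes, and higher coverage does not help. Contig-breaking arrays tend to be omitted whole, as are most tRNAs in rRNA operons. The laboratory should choose the long reads, confirm that each array and operon is spanned, and run the same predictor on assembly and reference. It should then expect nearly the full count.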